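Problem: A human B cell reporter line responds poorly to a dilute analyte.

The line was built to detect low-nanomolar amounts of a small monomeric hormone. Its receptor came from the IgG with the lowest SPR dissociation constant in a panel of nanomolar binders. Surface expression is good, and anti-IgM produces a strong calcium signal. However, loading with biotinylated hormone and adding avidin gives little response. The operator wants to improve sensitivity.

Possible cause: The best soluble antibody may not be the best receptor. SPR describes purified IgG, whereas this assay depends on membrane immunoglobulin capturing hormone and keeping it through washes. Clones within severalfold of each other can change places on cells, even when the antigen is monomeric and receptor numbers match.

Remedy: Repeat the selection on B cells.

1. Express every candidate in membrane form in the reporter background, including those previously rejected as slightly weaker. Add a nonbinding receptor to establish background.
2. Label surface immunoglobulin with a Fab, which avoids crosslinking, and analyze the same narrow expression window throughout.
3. Titrate singly biotinylated hormone from the concentration expected in samples up to saturation. Use hormone from the species you intend to test.
4. Repeat with unlabeled hormone. Wash quickly on a fixed schedule, and detect with an antibody against a separate epitope. Subtract background and divide by the corrected signal at saturation. This fraction reflects both capture and retention.
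5. Load labeled hormone, add a large excess of unlabeled hormone, and sample over time. Fit signal = background + amplitude × exp(−koff × t), and calculate the half-life as 0.693/koff.
6. Select on occupancy at the working concentration, with half-life as supporting evidence. This is the decisive step, and the cell ranking overrides SPR.

Verification: Preload the chosen cells with low-nanomolar biotinylated hormone, add avidin, and record calcium alongside an anti-IgM control. Avoid comparing clones with very high doses of free hormone, because those responses need not track capture at low doses.

Limits: Evidence for such reversals is sparse and comes from insulin binders. Isotype, membrane context and SPR error could each contribute, and membrane expression does not always improve binding. If the original clone also wins on cells, look elsewhere for the fault.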